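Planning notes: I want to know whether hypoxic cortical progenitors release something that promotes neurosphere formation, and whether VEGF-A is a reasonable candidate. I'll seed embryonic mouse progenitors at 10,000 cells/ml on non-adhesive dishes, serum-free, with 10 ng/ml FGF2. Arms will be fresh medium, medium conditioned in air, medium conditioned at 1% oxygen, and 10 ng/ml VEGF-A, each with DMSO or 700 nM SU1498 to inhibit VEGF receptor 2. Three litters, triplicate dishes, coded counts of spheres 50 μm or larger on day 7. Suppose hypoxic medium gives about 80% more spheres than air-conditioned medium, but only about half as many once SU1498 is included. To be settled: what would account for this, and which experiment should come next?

Let's set air-conditioned medium to 100, so hypoxic medium gives 180, and take the inhibitor as halving that to about 90. What we count is anything that reaches 50 μm by day 7, which reflects survival, proliferation and some aggregation as well as sphere initiation.

Suppose VEGF-A played no part. Could SU1498 give the same drop through toxicity or by weakening FGF2-driven kinase signalling? It would have to halve sphere formation generally, taking air-conditioned medium to about 50 and cutting fresh medium similarly. That is a large effect for 700 nM, around its reported potency against the receptor, so I think it less likely. We also already have the arms that would expose it. A selective block should shrink the hypoxic advantage and the response to recombinant VEGF-A while largely sparing the baselines.

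Could the media differ without any released factor? Hypoxic cultures might leave more FGF2 unused, or different amounts of glucose and lactate. But leftover FGF2 doesn't readily explain a selective response to SU1498, and our fresh-medium arm helps: beating fresh medium argues for something added. Matching donor cell numbers and replenishing FGF2 would tighten this. Aggregation is possible at 10 cells per microlitre, so we should describe the outcome as sphere formation until we've tested single cells.

The likeliest account is that hypoxia increases VEGF-A secretion, as expected from HIF activation, and that this supports progenitor survival or growth through VEGF receptor 2. Provided the inhibitor controls behave as above, VEGF-A is a good candidate. Next we should test the ligand directly by immunodepleting it from hypoxic medium, alongside control IgG, and measuring it by ELISA in both conditioned media and after depletion. We expect depletion to bring counts towards 100, and adding back the measured concentration to restore them towards 180.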